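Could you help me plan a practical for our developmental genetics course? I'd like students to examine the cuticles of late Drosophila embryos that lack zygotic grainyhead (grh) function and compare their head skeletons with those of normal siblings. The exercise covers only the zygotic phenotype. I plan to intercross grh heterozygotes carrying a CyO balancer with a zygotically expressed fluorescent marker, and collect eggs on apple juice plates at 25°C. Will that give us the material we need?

Yes, that cross suits your exercise. The difficulty with grh arises when you want to remove the mother's contribution. Flies carrying a grh allele over the common 2R FRT ovoD chromosome die, so germline clones have to be made over FRT GFP and their embryos selected by hand. Your students are studying only zygotic loss, which calls for neither clones nor ovoD.

1. Cage the balanced males and females together with a yeasted plate, and let them settle for a couple of days.
2. Collect eggs for a few hours, then age them for about a day at 25°C so that the cuticle forms.
3. Dechorionate the embryos and separate those without the balancer's fluorescence. These are the grh homozygotes, and they should account for about a quarter of fertilized eggs.
4. Keep some newly hatched fluorescent siblings for comparison.
5. Mount both groups in Hoyer's medium, clear them with heat, and examine the head skeletons under phase contrast.

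Expand your balanced stock and run the ordinary intercross.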